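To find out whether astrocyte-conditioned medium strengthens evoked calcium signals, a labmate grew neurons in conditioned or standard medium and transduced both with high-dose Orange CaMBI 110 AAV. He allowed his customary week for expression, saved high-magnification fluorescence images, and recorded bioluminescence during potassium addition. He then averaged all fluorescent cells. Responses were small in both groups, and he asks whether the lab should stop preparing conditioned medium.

These averages cannot yet support that decision, because a week is probably too long for this sensor at this dose. Excess Orange CaMBI 110 condenses into puncta. The affected neurons pass a fluorescence check despite being weakly luminescent and unresponsive, so including them could flatten both averages and hide a benefit.

He should have the saved images classified as diffuse or punctate by someone who cannot see the traces or treatment labels. He can then recompute responses from diffuse cells alone and list the fraction omitted for each medium.

If puncta are common, the real remedy is to repeat the experiment with recording four days after transduction. Even five days can allow heavy aggregation. Because that boundary is uncertain, he should follow puncta daily from the third day and verify a potassium-evoked rise in an extra dish. Backup sessions need their own later transductions, and the same exclusion rule still applies. Once both groups supply enough diffuse neurons, their responses can show whether the medium is worth making.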